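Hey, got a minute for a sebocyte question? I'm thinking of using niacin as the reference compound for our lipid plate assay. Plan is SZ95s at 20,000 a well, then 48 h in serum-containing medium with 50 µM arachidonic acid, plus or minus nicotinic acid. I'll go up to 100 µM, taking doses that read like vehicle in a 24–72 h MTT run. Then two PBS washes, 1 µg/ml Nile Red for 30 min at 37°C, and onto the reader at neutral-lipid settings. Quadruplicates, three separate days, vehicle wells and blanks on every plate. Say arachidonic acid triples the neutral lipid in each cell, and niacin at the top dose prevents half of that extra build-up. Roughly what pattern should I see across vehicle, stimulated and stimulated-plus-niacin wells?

If vehicle cells hold 1 unit of neutral lipid, arachidonic acid takes them to 3, and preventing half of the extra 2 units leaves 2. The reader sums over the well, so I did wonder whether niacin could fake that drop through cell death that MTT hadn't picked up yet. But you'd need to lose about a third of the signal to dead or detached cells by 48 h, and damage on that scale should be obvious in an MTT run extending to 72 h. Nicotinic acid is also very mild at 100 µM, and cells in early apoptosis would still hold their droplets and stain. Your dose selection covers it.

Nile Red picks up a little membrane signal even at neutral-lipid settings, which may shrink the fold changes without moving niacin from the midpoint. After blank subtraction, expect roughly 100% for vehicle, 300% for stimulated wells and 200% with top-dose niacin. That puts niacin about a third below the stimulated wells, halfway back to vehicle.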